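Microscopists ordinarily assume that three weeks is a safe wait after injecting a calcium-indicator vector. In the mouse cerebellum, however, nearby interneurons can degenerate within two weeks, for unknown reasons, while their brightness gives no dependable warning.

Similarly, deleting an inhibitory receptor subunit in adult mouse hypothalamic neurons can eventually kill them, probably through overexcitation. The ensuing obesity may be credited to altered signalling when it reflects a lesion. Both procedures can destroy what the measurement relies on.

**Worked case.**

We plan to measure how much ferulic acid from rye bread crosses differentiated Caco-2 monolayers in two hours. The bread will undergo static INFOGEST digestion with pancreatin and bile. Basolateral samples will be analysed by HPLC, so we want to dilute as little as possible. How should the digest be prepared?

Pushing an exposure for more signal risks disabling the cells that give the signal meaning. The digest corresponds to the vector or deletion, and the monolayer to the neurons, but here leakage would exaggerate absorption, and counting survivors could miss it.

Removing intact enzymes at 10 kDa can still leave a filtrate that sharply lowers electrical resistance (TEER) at 1:10, with normal MTT viability. Instead, clarify the digest, spin it through 3 kDa at 4,000 × g for 60 minutes at 4°C, and dilute 1:10. This generally spares the barrier, but findings differ between laboratories, so confirm that TEER and viability reach 80% of medium-only controls. Use 1:5 only if this bread passes there too.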